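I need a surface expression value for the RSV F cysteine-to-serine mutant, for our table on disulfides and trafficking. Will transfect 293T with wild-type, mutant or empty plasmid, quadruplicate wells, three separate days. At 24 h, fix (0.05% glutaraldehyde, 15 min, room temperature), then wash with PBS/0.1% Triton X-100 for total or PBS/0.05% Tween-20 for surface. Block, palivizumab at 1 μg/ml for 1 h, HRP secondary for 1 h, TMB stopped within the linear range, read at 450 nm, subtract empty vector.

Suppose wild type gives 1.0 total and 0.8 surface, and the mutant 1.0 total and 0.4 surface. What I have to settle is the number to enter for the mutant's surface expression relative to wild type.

A surface ELISA relies on membranes excluding antibody, and Tween-20 can make fixed cells leaky. If a fraction f of internal protein were exposed, the true ratio would be (0.4 − f)/(0.8 − f), giving 43% at one-tenth leakage and 33% at one-fifth. However, deliberate Tween permeabilization generally uses higher concentrations and sustained incubation on formaldehyde-fixed cells. Brief 0.05% washes of glutaraldehyde-crosslinked cells should give little access to retained F, whose epitope lies behind a second membrane in the ER or Golgi lumen. The mutant's gap between 0.4 and 1.0 already excludes wholesale permeabilization, and an antibody against an ER luminal protein could document any minor leak.

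The method also relies on equal antibody recognition, which a disulfide mutant might lose. Palivizumab binds a local epitope present in both prefusion and postfusion F, and the equal total signals argue against any substantial loss of binding.

The value to enter is 0.4/0.8, or 50% of wild-type surface expression, with total expression at 100%. Normalizing to total gives the same figure, consistent with a partial trafficking defect.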